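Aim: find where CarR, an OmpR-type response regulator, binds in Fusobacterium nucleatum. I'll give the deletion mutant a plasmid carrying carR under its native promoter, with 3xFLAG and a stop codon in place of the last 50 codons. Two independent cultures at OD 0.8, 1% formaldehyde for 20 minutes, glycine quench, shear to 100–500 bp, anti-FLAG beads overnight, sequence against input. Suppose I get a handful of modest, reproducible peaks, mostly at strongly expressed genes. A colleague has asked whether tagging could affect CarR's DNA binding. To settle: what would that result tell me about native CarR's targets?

OmpR-type regulators have an N-terminal receiver domain and a C-terminal winged helix-turn-helix domain of roughly 100 residues that binds DNA. The last 50 residues normally include the recognition helix and the wing. My construct replaces these, so the problem is the deletion, whatever FLAG itself does. The protein will almost certainly have lost sequence-specific binding, and the mutant has no intact CarR to pair with it and bring it to its sites.

Peaks can still appear. Heavily transcribed regions tend to come down nonspecifically in ChIP, and input doesn't correct for that. Both cultures share the bias, so it would reproduce. A few modest peaks at strongly expressed genes are just what I'd expect from background.

The result would therefore tell me essentially nothing about native CarR's targets, and missing peaks wouldn't exclude any. I'll rebuild with full-length carR plus a linker and tag, confirm that it complements the deletion, and run an untagged strain through the same immunoprecipitation.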